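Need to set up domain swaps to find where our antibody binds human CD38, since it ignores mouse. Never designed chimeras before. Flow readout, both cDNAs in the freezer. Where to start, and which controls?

Start by aligning the ectodomains and dividing human CD38's (roughly residues 43 to 300) into four segments, with junctions in conserved stretches. Use the crystal structure to avoid splitting helices, and keep all cysteines. Replace each segment with mouse sequence by Gibson assembly. CD38 is type II, so put a FLAG tag on the extracellular C terminus.

Transfect HEK293T cells and stain them live at 48 hours with 1 to 5 µg/mL antibody, gating on FLAG-positive cells. Include tagged wild-type human and mouse, empty vector, secondary alone and, to check folding, a noncompeting conformational anti-CD38.

Confirm any loss by putting that human segment into mouse, since gained binding is stronger evidence. Then mutate the differing surface residues. If chimeras express poorly, swap small surface patches instead.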